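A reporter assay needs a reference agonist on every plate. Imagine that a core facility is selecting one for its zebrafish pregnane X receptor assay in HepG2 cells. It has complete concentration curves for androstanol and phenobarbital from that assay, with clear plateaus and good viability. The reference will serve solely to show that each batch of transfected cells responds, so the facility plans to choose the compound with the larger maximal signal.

Comparing the reporter plateaus is the right approach. Those heights can mislead when they are used to predict enzyme induction in zebrafish hepatocytes, where phenobarbital outperforms androstanol on testosterone 6β-hydroxylation despite its smaller reporter maximum. Here, however, the reference will be used in the very assay that supplied the curves, and no conclusion about hepatocytes is involved. The existing data answer the question in full. The facility should adopt androstanol, which has the higher reporter maximum, and run it at a plateau concentration beside vehicle wells on each plate.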